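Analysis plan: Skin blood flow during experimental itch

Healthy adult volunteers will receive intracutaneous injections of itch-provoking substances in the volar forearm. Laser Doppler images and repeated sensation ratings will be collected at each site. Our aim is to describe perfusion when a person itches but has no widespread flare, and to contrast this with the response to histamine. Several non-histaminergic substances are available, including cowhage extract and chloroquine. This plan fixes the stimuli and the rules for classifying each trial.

Stimulus selection. The intended flare-negative conditions will be β-alanine at 8.9 mg/mL (100 mM) and BAM8-22 at 0.04 mg/mL (about 20 µM), in sterile synthetic interstitial fluid at pH 7.4. Both activate mechanosensitive C-fibres while largely sparing the mechano-insensitive fibres that drive flare. BAM8-22 can release mast-cell histamine and cause slight local erythema, which does not disqualify it at this dose. Spicule-loading concentrations, respectively 10 and 100 times higher, will not be injected.

Rejected stimuli. Being non-histaminergic does not make a substance flare-free. Cowhage dilates around 1 cm² on spicules, but injected extract can be expected to dilate over 10 cm² and to hurt more. It probably reaches deeper mechano-insensitive endings, although this explanation is an inference. Injected chloroquine is also excluded because it produces flare and pain with little itch.

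Acquisition. Each 50 µL injection, including vehicle and histamine controls, will have its own site, with at least 10 minutes between injections. A field of about 4.5 × 4.8 cm will be scanned from 30 cm at baseline, 1.5 minutes and 3.5 minutes. Participants will score itch and pain separately from 0 to 10 every 10 seconds for 6 minutes.

Outcome. For each post-injection scan, vasodilated area will equal the number of pixels exceeding baseline noise multiplied by pixel area. The larger value will represent the trial.

Classification. The provisional threshold for widespread flare will be 1 cm². We will check it against both controls before fixing it, since purely local responses can run slightly higher. Trials with spreading flare or peak itch below 1 will be reviewed individually.

Validation. Because the supporting evidence is thin, each combination of agent, dose and route will be piloted before images are labelled by stimulus. Conclusions will not be extended to higher doses, other body sites or diseased skin without revalidation.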